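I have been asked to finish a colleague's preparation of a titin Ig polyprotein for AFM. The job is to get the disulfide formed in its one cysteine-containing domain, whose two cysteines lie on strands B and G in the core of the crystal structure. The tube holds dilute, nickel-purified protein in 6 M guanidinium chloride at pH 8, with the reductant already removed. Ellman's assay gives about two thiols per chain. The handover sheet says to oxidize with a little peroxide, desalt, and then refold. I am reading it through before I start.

A thiol count falls in peroxide only if the oxidant can get to the thiols. Inside a folded Ig domain it apparently struggles to, and a core pair can sit mostly reduced for days. If I were starting from folded material, I would include 1 mM CuCl₂ overnight.

But this tube contains 6 M guanidinium chloride, and refolding comes after oxidation. The chain is unfolded during the reaction, so the positions in the crystal structure do not shelter anything. With only two cysteines, there is also just one possible bond within each chain. Copper would add a risk of oxidative damage for no clear benefit.

I will follow the sheet. I will keep the protein dilute to discourage links between chains, add a small molar excess of peroxide, and repeat Ellman's assay on desalted samples, still in denaturant, until the thiols are nearly gone. Then I will remove the oxidant and refold. A nonreducing gel will reveal any dimers, and a shortened unfolding step will confirm the bond.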